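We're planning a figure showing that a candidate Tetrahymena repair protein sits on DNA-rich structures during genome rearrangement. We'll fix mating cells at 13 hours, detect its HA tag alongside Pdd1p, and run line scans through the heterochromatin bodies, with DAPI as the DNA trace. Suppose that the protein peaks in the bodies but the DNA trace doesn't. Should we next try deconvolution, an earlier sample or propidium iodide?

All three options keep the assumption that a dye's profile follows the profile of the substance it stains. A dip can also mark a place where the substance is plentiful but labels poorly. Sharper imaging cannot tell those apart, and a similar label may just repeat the error.

In your scans, the doubtful stretch is exactly where the line crosses a Pdd1p body. Expect DAPI to dip there. You might then decide that your protein occupies DNA-poor storage sites, or abandon a perfectly good time point.

These bodies are faint with DAPI but intense with an anti-DNA antibody, and the likeliest reading is that DNA is concentrated in them. The reason for the disagreement hasn't been established. In particular, you can't assume that DAPI's AT preference is responsible, so propidium iodide would itself need validating against the antibody.

Keep the 13-hour sample and take your DNA trace from a sequence-independent antibody to double-stranded DNA, raised in a different host from your other primaries. Titrate it and the permeabilization until the contrast between bodies and nucleoplasm is stable, since bright rims alone may mean poor penetration. Include a slide without it, to exclude signal borrowed from Pdd1p or HA, and check that DNase removes the staining while RNase doesn't. The new trace should rise where DAPI falls. On a parallel slide, do FISH for a repeated eliminated element, hybridizing first and staining Pdd1p afterward.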